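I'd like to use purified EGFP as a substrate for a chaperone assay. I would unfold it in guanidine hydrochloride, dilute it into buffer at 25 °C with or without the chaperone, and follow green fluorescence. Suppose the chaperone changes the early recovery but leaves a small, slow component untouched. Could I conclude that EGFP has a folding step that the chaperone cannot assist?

You would first need to show that the component is folding. In a purified superfolder-derived GFP refolded from hot urea containing thiols, about a tenth to a fifth of the recovered fluorescence appears at the rate of maturation, the chemistry that makes the chromophore fluorescent. Whether EGFP or guanidine unfolding gives such a phase is unsettled. If yours does, you could be blaming the chaperone for failing to speed up an oxidation.

You can test this with dithionite, which reduces the chromophore so that recovery times oxidation, the slowest part of maturation.

1. Prepare your guanidine samples as planned.
2. Make a reference from the same EGFP stock. Start with conditions that work for the superfolder-derived protein: heat 5 µM protein for 10 minutes at 95 °C in pH 8.0 buffer with 8 M urea, 1 mM dithiothreitol, 0.2 mM ethanedithiol and 5 mM dithionite.
3. Dilute the samples and reference 100-fold into aerated assay buffer at 25 °C. Read every 25 seconds for two hours, continuing if the signal still climbs. Include buffer and undenatured EGFP to correct for background and bleaching.
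4. Fit the reference to F = A[1 − exp(−kt)], where A is amplitude and k is rate. Fit the assay curves to sums of two and three such terms with free rates, and choose the simplest adequate model.
5. Compare each curve's slowest rate with the reference rate.

If they disagree, check for aggregation and drift, then proceed with your folding interpretation. If maturation overlaps a folding phase, as it can near 0.1 min⁻¹, give that phase no assignment.

If they agree and the component is well separated, list it as probable maturation and say whether your yields count it. For three terms, begin with folding fractions A1/(A1 + A2) and A2/(A1 + A2) from the two faster amplitudes, and judge the chaperone on those phases.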